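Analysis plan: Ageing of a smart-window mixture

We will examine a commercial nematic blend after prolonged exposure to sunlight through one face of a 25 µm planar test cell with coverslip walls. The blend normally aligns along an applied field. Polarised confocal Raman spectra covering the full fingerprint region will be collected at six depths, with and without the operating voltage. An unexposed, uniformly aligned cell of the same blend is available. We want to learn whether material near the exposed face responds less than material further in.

Two bands in one confocal spectrum come from essentially the same volume, so a change of focus scales them together. This matters because switching a nematic changes its refractive index, displacing and distorting the focus differently at each depth. A raw off/on ratio could therefore show a convincing ageing gradient that is mostly optical. We will remove that factor with a band from the blend itself.

1. We will rotate the laser polarisation on the unexposed cell, after confirming that it is untwisted. A band that oscillates strongly will be S, and one that stays constant will be N. The 625 cm⁻¹ band serves as N in 5CB, but we cannot assume that it does in this blend. An orientation-dependent reference would invalidate the correction.

2. We will measure through the coverslip with a small pinhole and the polarisation along the rubbing direction, integrating S and N at every depth in both states.

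3. We will calculate R = (S_off/N_off)/(S_on/N_on). We will also plot N_off/N_on, the optical factor by which the raw ratio differs from R. Experience with this correction is limited to one material and cell design, so its size must be measured here.

4. We will obtain the fractional uncertainty of R by adding the fractional errors of all four intensities in quadrature. Only depth differences that exceed their uncertainty will count as different reorientation.

5. We will examine field-off S/N separately for differences in starting order, and check that field-on spectra at 0° and 90° polarisation coincide, as they should for alignment along the viewing axis.

A gradient that disappears in R will be reported as optical, with the caveat that a thin unresponsive surface layer could escape our depth resolution. If no band qualifies as N, we will state that these ratios cannot establish a depth-dependent response.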